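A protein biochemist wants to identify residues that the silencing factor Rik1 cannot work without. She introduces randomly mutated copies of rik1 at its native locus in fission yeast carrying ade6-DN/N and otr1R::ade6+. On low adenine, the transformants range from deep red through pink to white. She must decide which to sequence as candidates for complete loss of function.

Start from what produces the color. Inactive Rik1 abolishes H3K9 methylation, as clr4∆ does, releasing the reporter and reducing pigment. The remaining shade depends on endogenous ade6, being nearly white with ade6-m210 but pink with ade6-DN/N.

Because methylation cannot fall below zero, anything whiter than clr4∆ needs another explanation, such as altered chaperones, altered transcription or a silenced pigment gene.

It follows that she should plate clr4∆ in her own background and sequence the matching pinks. That plate also checks the premise, which has mixed support from other laboratories.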